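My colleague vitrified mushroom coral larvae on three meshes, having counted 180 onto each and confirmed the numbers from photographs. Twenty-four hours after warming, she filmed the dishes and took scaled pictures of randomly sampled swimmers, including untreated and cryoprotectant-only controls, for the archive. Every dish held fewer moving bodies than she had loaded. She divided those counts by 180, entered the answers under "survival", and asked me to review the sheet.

The survival column may credit a single larva more than once. Vitrification and warming can apparently leave fragments that pass for small, normal larvae, and confirming the starting number does nothing to detect them. Finishing below 180 is no reassurance either, because some larvae may have died while others split.

She should rescore the films, accepting only directional swimmers with control-like outlines. The more important job is to measure the archived pictures. After fitting an ellipse to each body, she can compute (4/3)πb²c from the half-length b and half-width c, then overlay the three groups' volume histograms. Glancing through the pictures is unreliable, as a swimmer just 30% shorter in each direction holds about a third of the tissue.

If the warmed group falls well below both controls, fragmentation is likely. She should then rename the column "swimmer yield" and describe it as the most that whole-larva survival could be. Either way, the sheet needs the warmed-to-untreated median volume ratio. This effect is thinly documented, so her measurements should determine the label.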